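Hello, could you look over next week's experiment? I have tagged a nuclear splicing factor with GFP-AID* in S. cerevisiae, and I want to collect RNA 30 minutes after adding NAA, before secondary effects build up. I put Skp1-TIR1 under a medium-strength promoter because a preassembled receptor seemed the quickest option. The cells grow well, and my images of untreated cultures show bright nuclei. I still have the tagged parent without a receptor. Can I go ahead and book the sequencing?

Build a plain TIR1 version before booking. Preassembly sounds quicker, but in budding yeast the Skp1 fusion can need around two hours for nuclear clearance, against roughly 20 minutes for plain TIR1. Your samples could retain plenty of splicing factor. These estimates rest on limited reporter data, so image both strains and the parent every few minutes after 1 mM NAA. Plain TIR1 may cost about a third of the baseline that the fusion preserves, so also calculate leak = 1 − F(receptor)/F(parent) from background-subtracted, untreated readings. Switch if it meets your deadline with tolerable loss.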